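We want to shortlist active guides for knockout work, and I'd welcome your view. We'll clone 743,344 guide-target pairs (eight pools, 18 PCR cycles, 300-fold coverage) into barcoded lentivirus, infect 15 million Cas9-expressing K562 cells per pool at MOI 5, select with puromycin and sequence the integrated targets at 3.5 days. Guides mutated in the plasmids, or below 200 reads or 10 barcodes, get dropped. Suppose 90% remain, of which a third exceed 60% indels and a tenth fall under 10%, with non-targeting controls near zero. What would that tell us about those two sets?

The two sets would differ in real editing activity. Of about 669,000 retained guides, roughly 223,000 edit efficiently and make a sound shortlist, while roughly 67,000 are weak or slow under these conditions and should be passed over wherever you have an alternative.

With a library this large, I'd first ask whether random sampling could produce that spread, but the numbers say it can't. Each pool holds about 93,000 pairs, and 15 million cells at MOI 5 gives about 75 million integrations, or roughly 800 per guide, on top of 300-fold cloning coverage. A guide measured with a few hundred integrations and reads has a sampling error of only a few percentage points. Even at your minimum of 10 barcodes, treating each as a single all-or-nothing event, the standard error is at worst roughly 16 points, against a 50-point gap between the sets. Some guides near a cutoff will land on the wrong side of it, but very few could move from one set to the other.

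The near-zero controls show that synthesis, PCR and sequencing errors aren't supplying the indels, and dropping mutated guides removes faulty plasmids as a general explanation for the low scores.

For knockouts, choose several guides per gene from the set above 60%, favouring as usual those that cut shared coding exons and have few predicted off-target sites.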